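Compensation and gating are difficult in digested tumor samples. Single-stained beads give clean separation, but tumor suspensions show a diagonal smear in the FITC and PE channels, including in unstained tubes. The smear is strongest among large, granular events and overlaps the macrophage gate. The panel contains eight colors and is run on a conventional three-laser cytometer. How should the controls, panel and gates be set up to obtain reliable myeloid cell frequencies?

The smear is autofluorescence, mostly from macrophages. It appears in unstained cells and cannot be compensated away with beads, so design the panel around it.

1. Leave FITC empty as an autofluorescence channel, and reserve PE for a very bright marker or omit it. Put F4/80 or CD64 on APC, and use red or far-red emitting dyes such as BV711, BV785 and PE-Cy7 for other key markers.
2. Keep beads for antibody compensation, but use cells for the viability dye. Each control needs positive and negative populations with matching autofluorescence.
3. Run unstained tumor and fluorescence-minus-one controls from the same digest, and set voltages so that macrophages stay on scale. Block Fc receptors and titrate antibodies on digested tumor.
4. Gate on time, singlets, live cells and CD45, keeping scatter gates generous. Within CD11b-positive cells, separate Ly6G-positive neutrophils and Ly6C-high monocytes before gating macrophages. Eosinophils are also granular and autofluorescent, so include Siglec-F if possible.
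5. Plot doubtful markers against the empty channel. True staining moves off the diagonal. Do not discard the autofluorescent events, since that removes macrophages.

Report frequencies as a percentage of live CD45-positive cells, with counting beads for cells per gram. If the populations still overlap, split the panel into two tubes or use a spectral cytometer with autofluorescence extraction.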